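PCR on nasal swabs is meant to identify sheep carrying a respiratory mycoplasma. It can miss them because the extracts contain an inhibitor, possibly background DNA, and diluting the extract can paradoxically turn a negative into a positive.

Dye assays for seawater surfactants have a related weakness. When extracts are pooled, negatively charged surfactants suppress the reading for positively charged ones, probably by pairing with them. Both tests respond to the sample's other contents.

Consider a worked case.

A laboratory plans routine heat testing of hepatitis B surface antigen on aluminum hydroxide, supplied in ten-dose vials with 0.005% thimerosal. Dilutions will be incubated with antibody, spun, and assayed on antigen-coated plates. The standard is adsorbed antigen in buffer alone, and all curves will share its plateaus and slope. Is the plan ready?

The supernatant corresponds to those extracts, and thimerosal is the candidate interferent. With poliovirus-like particles, it lowers maximum signal and changes the slope, apparently by affecting coating antigen or antibody. Suppression in this format would inflate potency and hide losses. For another antigen and adjuvant this is only a suspicion, but the plan needs a check first.

Compare unstressed curves with and without thimerosal, leaving plateaus and slopes unconstrained. If they coincide, keep the common standard. Otherwise, read heated samples against a 4 °C control of the identical formulation, preservative included, diluted alike and run alongside. Use only its curve parameters, and require 80–120% recovery of known dilutions.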